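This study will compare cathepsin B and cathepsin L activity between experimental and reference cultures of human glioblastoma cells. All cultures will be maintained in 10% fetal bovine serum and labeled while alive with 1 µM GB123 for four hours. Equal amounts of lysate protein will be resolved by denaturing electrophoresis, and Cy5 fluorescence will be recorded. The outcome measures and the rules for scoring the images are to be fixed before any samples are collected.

The outcomes will be the individual intensities of the cathepsin B and cathepsin L bands, each divided by the corresponding reference value. Total lane fluorescence will not be used. In this system, GB123 also produces a strong band near 66 kDa, thought to be serum albumin, whose labeling persists through SDS-PAGE and does not require the probe's warhead. Including it would overestimate activity.

Each condition will have a companion culture labeled identically with the inactive amide analog GB125, and the pair will occupy adjacent lanes. Bands that are strong in both will be classified as background. The 66 kDa band is expected in both and will not, alone, be grounds for rejecting a control or reporting a new target.

Cathepsin bands will be identified by their position well below 66 kDa and their loss in cultures pretreated with a cathepsin inhibitor.

The quenched alternative, GB119, weakens the background band without abolishing it and reports mainly cathepsin L. Because cathepsin B is also an outcome, all activity comparisons will use GB123.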